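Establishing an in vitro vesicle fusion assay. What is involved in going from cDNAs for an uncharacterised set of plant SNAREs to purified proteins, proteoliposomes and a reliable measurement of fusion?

I'd use bacterial expression and a FRET lipid mixing assay, then confirm with content mixing. Allow three to four months, and run neuronal SNAREs alongside as a positive control.

First classify the sequences as Qa, Qb, Qc or R, since fusion normally needs one of each motif (SNAP25-like proteins supply both Qb and Qc). Clone them with their transmembrane domains and cleavable His tags. Express in Rosetta or C41(DE3) at 18 °C, extract with Triton X-100, and exchange into 1% octyl glucoside during nickel purification. Coexpressing the Q-SNAREs often rescues poorly behaved ones. Check complex assembly by pull-down.

Reconstitute Q-SNAREs into 85:15 POPC/DOPS, and the R-SNARE into the same mixture with 1.5% each of NBD-PE and rhodamine-PE, at about one protein per 200 to 500 lipids. Dilute and dialyse away the detergent, float through Nycodenz, and check incorporation, orientation by proteolysis, and size.

Mix labelled and unlabelled vesicles at 1:9 and follow NBD (460 nm excitation, 538 nm emission) for one to two hours at 30 °C, normalising to the signal after detergent. Genuine activity should vanish when a SNARE is omitted or soluble R-SNARE competes. Confirm it by sulforhodamine B dequenching with a leakage control, because hemifusion also mixes lipids.

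If nothing fuses, try other partner combinations, remove the Qa protein's autoinhibitory N-terminal domain, or add PE and sterol.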